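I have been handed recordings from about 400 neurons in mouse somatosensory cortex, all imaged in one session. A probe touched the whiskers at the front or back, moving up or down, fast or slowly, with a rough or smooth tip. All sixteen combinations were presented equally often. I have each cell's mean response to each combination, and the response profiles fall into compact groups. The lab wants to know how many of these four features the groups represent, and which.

My first thought is to match clusters to features and take the best adjusted mutual information (AMI). Could that undercount? It tends to when correlated candidates put cluster centres close together, or when pooling sessions smears them. Real groups then merge, and I would need a separate count from regression.

But all sixteen combinations are here, equally represented. My four centred feature vectors therefore have dot products of zero and sit at right angles. One session leaves nothing to smear across days, either. The usual reading should serve.

I will centre the profiles, scale them to unit length and add mirror images to allow either sign. Spherical k-means will give partitions for three to ten clusters, since two might only reflect mirroring. For each feature subset, I will assign every profile to its nearest signed feature by cosine similarity and compute AMI against each partition.

After checking the clusters against category-free simulations and jackknifing the peak, I will report the winning subset and its size as my answer.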